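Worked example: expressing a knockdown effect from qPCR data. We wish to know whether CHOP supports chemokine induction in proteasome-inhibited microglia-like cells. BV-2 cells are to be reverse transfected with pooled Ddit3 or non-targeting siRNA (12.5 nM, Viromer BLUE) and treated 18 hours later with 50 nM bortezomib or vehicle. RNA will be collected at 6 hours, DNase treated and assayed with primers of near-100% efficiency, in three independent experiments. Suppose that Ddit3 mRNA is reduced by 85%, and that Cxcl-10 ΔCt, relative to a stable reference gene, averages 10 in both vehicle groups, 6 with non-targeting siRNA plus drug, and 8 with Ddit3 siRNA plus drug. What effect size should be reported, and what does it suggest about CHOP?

With near-100% efficiency, each cycle represents a twofold difference. Bortezomib gives a ΔΔCt of 6 − 10 = −4 with non-targeting siRNA, or 16-fold induction, and 8 − 10 = −2 with Ddit3 siRNA, or fourfold induction.

Before crediting that gap to CHOP, consider whether transfection could change standard proteasome or immunoproteasome subunit levels, and so alter sensitivity to bortezomib. Microglia-like cells can sense introduced RNA, and interferon induces immunoproteasome subunits. However, both groups receive the same reagent and siRNA dose, so a general transfection effect is shared. Explaining your result would take a Ddit3-pool-specific change large enough to cut the response fourfold. That is unlikely within a day, since assembled proteasomes turn over slowly and bortezomib inhibits both forms. The equal vehicle values for Cxcl10, itself interferon responsive, also argue against unequal immune priming.

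The pool could also silence an unintended gene needed for induction. Pooling at a modest 12.5 nM reduces that risk, and nothing here points to it, although an independent siRNA or a rescue would make the attribution firmer.

Report that Ddit3 knockdown reduced Cxcl10 induction from 16-fold to fourfold. This is a two-cycle difference, a ratio of 0.25, or 75% lower expression in drug-treated cells, with the confidence interval calculated on the Ct scale. The result suggests that CHOP supports a substantial part of Cxcl10 mRNA induction at six hours, directly or indirectly. The remaining fourfold response could reflect residual CHOP after an 85% mRNA knockdown, CHOP-independent signalling, or both.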